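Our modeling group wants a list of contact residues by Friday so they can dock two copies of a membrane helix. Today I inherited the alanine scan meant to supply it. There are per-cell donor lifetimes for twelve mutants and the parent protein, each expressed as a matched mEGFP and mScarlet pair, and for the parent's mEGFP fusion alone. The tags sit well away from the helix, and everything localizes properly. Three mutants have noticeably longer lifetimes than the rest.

Before those three positions become docking restraints, I need to know whether their donors are less quenched or just longer-lived. Even a distant substitution can come with an unquenched lifetime change comparable to the entire FRET effect. An upward shift would give me a false contact, and a downward shift could conceal a real one. Proper localization excludes neither. Little is known about how often this occurs, so all twelve need testing.

I will request donor-only and paired cells for every construct, imaged together with the same membrane selection and settings, alongside a non-interacting crowding control. An unusual baseline calls for plasmid verification and a spectrum, with optical corrections and the Förster radius revisited if emission has shifted.

For each construct, I will calculate E = 1 − τ(paired)/τ(own donor-only), using amplitude weighting, and compare at similar measured acceptor levels and low density. Positions that still lose transfer become candidates for a biochemical check.

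If Friday comes first, I will tell the modelers that these files cannot yet establish the contacts.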